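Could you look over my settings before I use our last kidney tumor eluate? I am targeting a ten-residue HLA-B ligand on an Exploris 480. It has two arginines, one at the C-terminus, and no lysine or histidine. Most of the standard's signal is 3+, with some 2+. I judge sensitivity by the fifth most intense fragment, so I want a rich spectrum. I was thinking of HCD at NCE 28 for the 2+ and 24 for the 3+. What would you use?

Your 28 is a sensible start, but for the 3+ I would guess about 16. Its charge exceeds its count of Arg, Lys and His, so one proton has no basic side chain to hold it and probably drives backbone cleavage very easily. The C-terminal arginine doesn't change that arithmetic.

Wanting five fragments is no reason to stay at 24. Several specific ions can be plentiful at half the default of 30, while more energy can break up the long ones. Leftover precursor is fine.

The size of the shift is not well established across peptides, so test your standard first. Infuse it and step both charge states from 4 to 42, two units at a time, taking five scans per setting in shuffled order. Exclude precursor-derived peaks and fragments under three residues, average the repeats, and pick the energy where the fifth-ranked fragment has the highest absolute intensity. Make sure it declines on either side. Then verify by LC-MS that 3+ still dominates, and record a reference spectrum at that energy before injecting the eluate.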